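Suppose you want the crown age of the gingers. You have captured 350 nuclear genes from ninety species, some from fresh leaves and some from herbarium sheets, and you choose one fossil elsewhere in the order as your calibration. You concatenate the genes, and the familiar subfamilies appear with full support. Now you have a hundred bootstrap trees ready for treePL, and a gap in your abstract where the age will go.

Those hundred trees all share your processing decisions. Different decisions can stretch branches unevenly, perhaps moving the age by half while your subfamilies stay put. That magnitude rests on slim evidence, so find out for your gingers.

Align the genes twice, once respecting codons. Filter both alignments at three levels of sample completeness, keeping the species that anchor the crown and fossil nodes. Now, with that same fossil, recalculate branch lengths, cross-validate smoothing and date the bootstraps six times over. What belongs in your abstract is the range across the defensible versions.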